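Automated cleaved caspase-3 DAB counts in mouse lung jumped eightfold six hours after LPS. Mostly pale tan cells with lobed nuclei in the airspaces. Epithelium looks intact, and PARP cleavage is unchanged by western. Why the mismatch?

You are most likely counting neutrophils with background staining. They flood the airspaces within six hours of LPS, have lobed nuclei, and contain myeloperoxidase, which develops DAB if quenching is incomplete. Truly apoptotic cells usually stain strongly and have condensed or fragmented nuclei, so pale cells, intact epithelium and unchanged PARP all argue against a large rise in apoptosis.

There are three explanations worth separating, likeliest first:

- Residual endogenous peroxidase is being scored as positive. Quench with fresh 3% hydrogen peroxide for 15 to 20 minutes, or switch to alkaline phosphatase detection with levamisole if it persists.
- The neutrophils are binding the antibody or detection reagent nonspecifically. Block with 5 to 10% normal serum from the secondary's host species, titrate the primary down, and use polymer detection.
- Some neutrophils really are apoptotic, which a whole-lung western could easily miss. This is less likely to explain the jump, because LPS tends to delay neutrophil apoptosis and six hours is early.

The quickest test uses serial sections from one LPS lung, all given your usual retrieval and quench. Give one DAB alone, one the detection system with concentration-matched rabbit IgG (assuming a rabbit primary), and one the full stain. Colour with DAB alone means peroxidase, colour appearing with IgG means nonspecific binding, and colour only with the primary may be real. Include thymus as a positive control, and stain another section for Ly6G to confirm the cell type.

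You may be able to rescue the existing scans by setting the threshold above the tan level in the LPS negative control, checking that thymic apoptotic cells still register, and reanalysing every group identically. A control from untreated lung would mislead you because it has so few neutrophils. Report airspace and alveolar wall cells separately, each per total cells in that compartment, so that influx alone cannot inflate the result.

If epithelial death is the real question, co-stain cleaved caspase-3 with E-cadherin or pro-SPC by fluorescence and add a 24 hour time point.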